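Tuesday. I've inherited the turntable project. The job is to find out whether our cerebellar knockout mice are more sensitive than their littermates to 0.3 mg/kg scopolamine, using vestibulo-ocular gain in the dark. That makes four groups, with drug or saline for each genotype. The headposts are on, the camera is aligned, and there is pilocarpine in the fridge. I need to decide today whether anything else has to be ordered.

Each gain value starts as a pupil outline on video, and in darkness I only get a good outline if the pupil is held small. Pilocarpine does that through muscarinic receptors. But I'm injecting a muscarinic blocker, so half my mice will probably stay dilated. Ordering carbachol would leave me with the same problem.

I can still ease the dilator's pull. Brimonidine reduces its noradrenaline supply, so I'll order Combigan (brimonidine 0.2%/timolol 0.5%) to use alongside pilocarpine. All four groups get both, at baseline too, or I couldn't separate drops from injection.

My first guess is 1–2 μL of Combigan at injection, 1–2 μL of 1–2% pilocarpine at minute five, and recording between minutes 20 and 90. I'll wick after each drop. The support is only reported experience, so I'll pilot this in the dark under scopolamine and keep the least that works.

I'll also measure diameters to correct calibration, and monitor temperature and alertness. Since sedation would lower gain, some saline mice need a comparison against pilocarpine alone.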